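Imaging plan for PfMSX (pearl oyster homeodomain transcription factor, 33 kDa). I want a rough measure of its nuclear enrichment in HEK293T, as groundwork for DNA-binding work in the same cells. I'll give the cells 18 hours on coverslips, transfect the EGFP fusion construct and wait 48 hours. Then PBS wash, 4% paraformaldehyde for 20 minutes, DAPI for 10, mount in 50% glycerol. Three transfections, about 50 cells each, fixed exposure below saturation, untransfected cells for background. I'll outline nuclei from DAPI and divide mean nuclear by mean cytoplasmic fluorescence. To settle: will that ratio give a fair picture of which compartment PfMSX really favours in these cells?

Let's start with what we actually see, which is PfMSX carrying 27 kDa of EGFP. Could the tag choose the compartment? EGFP alone spreads through nucleus and cytoplasm, giving a ratio near one or slightly above, and has no strong targeting signal. At about 60 kDa the fusion diffuses through nuclear pores slowly, but active import handles much larger cargo, and homeodomains typically supply both basic import signals and retention on DNA. To reverse our answer, the tag would have to mask those features, which is possible but unlikely. Any cleaved EGFP would mostly pull the ratio towards one.

Now, what else differs between numerator and denominator? Expression level and exposure are shared within each cell, so they cancel, provided we subtract background first. Thickness doesn't fully cancel: in widefield, a thick nucleus looks brighter than a thin cell edge, perhaps by up to roughly twofold. Meanwhile, nuclear blur spills into the narrow HEK293T cytoplasm and lowers the ratio. These effects could confuse a slight preference, but would hardly create or hide a severalfold one. We can limit both by sampling cytoplasm near the nucleus, leaving a small gap.

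Finally, 48 hours of expression could saturate import or binding sites in the brightest cells. That would usually understate enrichment, and plotting ratio against brightness will reveal it.

So yes, we should get a fair, rough picture, most likely showing clear nuclear enrichment. We can go ahead as planned, reading the ratio as the fusion's relative concentration in the two compartments.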